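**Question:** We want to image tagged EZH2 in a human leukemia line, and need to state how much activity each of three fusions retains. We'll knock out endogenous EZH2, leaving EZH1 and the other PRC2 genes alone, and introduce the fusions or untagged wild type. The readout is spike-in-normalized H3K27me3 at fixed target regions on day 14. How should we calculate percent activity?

**Best answer:** You'll have to subtract a background, and the tempting source is a sample that has been perturbed differently from all the others. If that perturbation nudges the readout in the direction you're testing, the difference comes out too small. For example, simply refeeding Chlamydia-infected control cells lowers their histone methylation, leaving less for a test compound to reduce.

Your equivalent would be the knockout carrying empty vector. Losing EZH2 raises EZH1 protein, and putting back either functional or dead EZH2 lowers it. Unrescued cells keep more H3K27me3 than dead-rescued ones, probably because EZH1 takes over the vacant partners. This rests on a single cell line, so I can't give you a size, but you could understate a fusion's activity and discard a usable tag.

Take your zero from a catalytically dead rescue, such as Y731F (check your isoform's numbering). Prepare it alongside the others and sort on a linked marker for matched, near-endogenous expression. Blot EZH1 and confirm assembly by co-immunoprecipitation, since a fusion that can't assemble may leave EZH1 high and look partly active. For those that pass, report 100 × (fusion − dead)/(untagged − dead), calculated within each replicate.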